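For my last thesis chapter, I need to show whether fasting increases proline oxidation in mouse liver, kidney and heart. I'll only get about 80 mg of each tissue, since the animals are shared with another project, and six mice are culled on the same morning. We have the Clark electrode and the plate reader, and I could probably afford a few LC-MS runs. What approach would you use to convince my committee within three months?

I'd measure proline dehydrogenase (PRODH) activity in snap-frozen tissue on the plate reader. Eighteen fresh preps would age waiting for one electrode, and 80 mg yields few mitochondria.

- In month one, pilot on spare tissue. Try 0.1 to 0.5 mg homogenate protein with 50 mM proline and cytochrome c for 30 minutes at 37°C. Stop with TCA, add o-aminobenzaldehyde, spin, and read the P5C adduct at 440 nm. Check linearity, freezing losses, no-proline blanks and inhibition by 5 mM L-tetrahydrofuroic acid.
- In month two, compare fed and 16-hour-fasted mice, if your approval and the other project allow. Aim for six per group over two mornings, alternating groups, since three per group will only reveal large effects. Freeze 40 mg for activity, 15 mg for a PRODH blot and 25 mg for LC-MS.
- In month three, assay each tissue as one batch. Normalise to both protein and tissue weight, and measure citrate synthase for mitochondrial content.

Heart may fall below detection, so reserve LC-MS for following carbon-13 proline into glutamate in its homogenates. If freezing destroys activity, use fresh liver and kidney homogenates on the electrode.

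Ask your committee now to accept oxidation capacity as the endpoint, since flux in the animal needs in vivo tracing. Record whole organ weights too, because fasting shrinks the liver.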